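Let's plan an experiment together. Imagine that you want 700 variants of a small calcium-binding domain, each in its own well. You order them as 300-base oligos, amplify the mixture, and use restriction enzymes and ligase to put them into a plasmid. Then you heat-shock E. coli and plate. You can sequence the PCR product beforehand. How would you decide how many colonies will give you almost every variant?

Most of you would simulate draws from the PCR reads. But what does your toothpick touch? It touches a colony, and cloning shifts the proportions more than PCR does, even with every insert the same length. Your simulation might be ten percentage points too hopeful, or wrong by nearly half the library. And you can't just pick harder, because a variant that has almost vanished will hardly ever turn up.

Why does it happen? We don't know. Perhaps variants insert or grow differently, or perhaps many colonies are siblings.

Fortunately, you can measure the skew without explaining it. Put some plates aside. From the rest, scrape many more colonies than you mean to pick. Sequence those plasmids and the PCR product, adding as few cycles as you can, and run your simulation on both at the same depth. Count unseen variants as absent, and allow for mutations and mixed colonies.

Now look at the colony curve. If it reaches your goal, it tells you how many to pick. If only the PCR curve gets there, reclone and check the new plates.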